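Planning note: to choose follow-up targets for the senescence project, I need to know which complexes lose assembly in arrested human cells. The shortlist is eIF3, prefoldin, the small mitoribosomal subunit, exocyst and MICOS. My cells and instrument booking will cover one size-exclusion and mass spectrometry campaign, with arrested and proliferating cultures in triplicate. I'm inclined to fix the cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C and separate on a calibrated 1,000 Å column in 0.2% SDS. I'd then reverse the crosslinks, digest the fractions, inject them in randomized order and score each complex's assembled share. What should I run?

After 4% SDS, a complex will look assembled only if its subunits have been covalently joined. My score would therefore combine assembly, crosslinking efficiency and extraction. Formaldehyde needs suitable residues very close together, so even at 6% an intact complex could fall apart because its interfaces link poorly. I can't predict which of my five would suffer, but any that runs as free subunits in proliferating cells leaves me no loss to detect.

Heavy fixation could also err the other way, tying eIF3 to ribosomes or the mitoribosomal subunit to its crowded surroundings, so that they end up in the pellet or void. Arrested cells differ in size and protein concentration, so capture might change while assembly stays constant. Triplicates and randomized injections would not remove that bias. Crosslink reversal worries me less, as heating and digestion should recover enough peptides.

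Do these targets need fixing at all? It would help with fleeting contacts, but eIF3, prefoldin, the small mitoribosomal subunit and exocyst should survive gentle extraction. MICOS is the best argument for it, being membrane-embedded, yet digitonin should preserve at least its subcomplexes. Native lysis risks some dissociation on dilution, though that seems a smaller gamble for my only campaign than relying on five complexes all crosslinking well.

I'll run native size exclusion on unfixed cells, extracted cold in 1% digitonin with near-physiological salt and magnesium, with low digitonin in the running buffer and equal protein loads. The triplicates and randomized injections stay. Before committing the arrested cultures, I'll pass a small proliferating aliquot through the column and blot for one subunit per complex, which costs no mass spectrometer time. Any complex without an assembled peak clear of the void, most plausibly MICOS, will go down as unmeasured when I rank the targets.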